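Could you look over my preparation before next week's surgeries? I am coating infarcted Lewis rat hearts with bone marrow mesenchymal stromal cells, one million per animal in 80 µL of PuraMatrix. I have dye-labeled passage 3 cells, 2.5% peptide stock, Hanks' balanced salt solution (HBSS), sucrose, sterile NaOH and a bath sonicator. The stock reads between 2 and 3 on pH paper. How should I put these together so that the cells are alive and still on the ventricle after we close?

Leave the NaOH on the shelf. Bringing PuraMatrix to pH 7 beforehand creates dense clumps and increases cell death within minutes, probably because of the clumps themselves. You could recover viability by sonicating them, but you would get a milky material that sticks to a slide and is nearly all gone from the heart in an hour. The peptide seems to need to finish assembling on the tissue.

Mixed directly with cells in HBSS, it will sit at pH 4–5, which your cells should tolerate for an hour. What you need to control is the final peptide concentration. Keep it at 0.8–1.0%, since thinner coats hold badly and 1.2% or more quickly harms cells.

For each rat, proceed as follows.

1. Thin the untreated stock in the sonicator. This is fine to do, as it has not been clumped with base.
2. Multiply the final volume by the target concentration and divide by the stock concentration. Here, 80 × 0.8 ÷ 2.5 gives about 26 µL.
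3. Add 14 µL of 30% sucrose to that, making 40 µL at roughly 10% sucrose. Sugar will not set the gel.
4. Resuspend your million cells in 40 µL of HBSS.
5. Once the heart is exposed, gently combine the two. The salt begins gelation, but you have at least twenty minutes of pipetting time.
6. Cover the target area one drop at a time.

Before surgery day, try 0.8%, 0.9% and 1.0% with your cells, staining for dead cells at 10 and 60 minutes alongside a saline control. Also stand a slide carrying 20 µL of each mixture upright for five minutes, and discard any formulation that runs. Finally, look for your dye on pilot hearts after an hour with the chest closed, because holding on glass does not guarantee holding on moving muscle.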